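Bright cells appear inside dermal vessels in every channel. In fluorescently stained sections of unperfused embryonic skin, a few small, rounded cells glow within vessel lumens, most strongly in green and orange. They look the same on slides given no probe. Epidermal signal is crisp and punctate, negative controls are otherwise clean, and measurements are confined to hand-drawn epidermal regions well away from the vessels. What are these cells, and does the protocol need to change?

These are almost certainly red blood cells, and the protocol does not need to change. They remain in unperfused vessels and autofluoresce broadly after aldehyde fixation, especially in green and orange. Their identical appearance without probe shows that the glow is unrelated to hybridisation. Some may be nucleated, which is normal in embryonic blood.

Your measurements exclude them, so carry on without adding a quencher, which could dim real signal. Just set exposure using the epidermis and calculate any automatic thresholds within your drawn regions, so the bright cells do not skew the scaling. If they appear in a figure, identify them as autofluorescent erythrocytes in the legend.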